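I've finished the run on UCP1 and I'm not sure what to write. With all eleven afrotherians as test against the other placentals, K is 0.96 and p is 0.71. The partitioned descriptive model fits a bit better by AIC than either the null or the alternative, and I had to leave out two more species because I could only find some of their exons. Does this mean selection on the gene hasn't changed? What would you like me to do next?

Not quite. It means there is no evidence of a uniform shift across afrotherians as a group. RELAX fits one K to all the test branches, so relaxation in one subclade can be hidden by unchanged or intensified selection in another. That is a real possibility here, because UCP1 is inactivated in elephants, hyraxes and sirenians, while the lesser hedgehog tenrec has a functional copy.

I wouldn't make much of the descriptive model. An AIC difference of around 2 is negligible. A larger one suggests that the omega distributions differ in a way K doesn't capture, but doesn't itself demonstrate relaxation.

Please look at the two excluded species first, since their missing exons could be the most interesting result. Locate the region between the flanking genes, ELMOD2 and TBC1D9, and search it with exons from a close relative. A run of Ns or a contig end means missing data. Continuous sequence lacking the exon, with raw reads spanning the junction, supports a deletion. Check the other eleven for stops, frameshifts and broken splice sites too, using genomic sequence because predicted transcripts can hide them.

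Then check the reference set. Pigs, cetaceans, horses, xenarthrans and pangolins also have UCP1 losses, and including them would shrink the contrast. Rerun with elephants, hyraxes and sirenians as test, then with the remaining afrotherians. Use the same non-afrotherian placentals with intact copies as reference, leaving the other subclade and uncertain ancestral branches unassigned. Include the partial sequences, with missing exons as gaps and stops and broken codons masked. Fix those labels before running, correct for the two tests, and report both K values as a follow-up alongside the original test. If their directions conflict, make no clade-wide claim. Smaller groups have less power, so a nonsignificant result is inconclusive.

For now, you could write: "RELAX detected no overall shift in selection intensity on UCP1 in eleven afrotherians relative to other placentals (K = 0.96, p = 0.71). This does not exclude changes in individual lineages. Two further species were omitted because only some exons were recovered." Send me the labelled tree, the three AIC values and each species' exon status when you have them.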